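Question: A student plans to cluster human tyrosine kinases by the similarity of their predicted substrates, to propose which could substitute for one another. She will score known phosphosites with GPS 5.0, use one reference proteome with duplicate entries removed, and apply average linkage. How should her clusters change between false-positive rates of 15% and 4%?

Model answer: Redundant records might seem likely to distort the similarities, but duplicates have been removed.

The important feature is that resemblance is measured after selection for top scores. Shorter lists need not be more different. Whenever selection removes private members proportionally faster than common ones, the shared fraction grows.

Logic alone cannot say which predictors behave this way, but GPS 5.0 tyrosine models do. She should expect more overlap at 4%, with links between distantly related kinases, and could mistake these for functional redundancy. They may instead reflect models giving their best scores to the same heavily studied sites.

She should therefore choose stringency by measurement. At 15%, 9% and 4%, she should connect kinases whose intersection is at least half their union, and compare the resulting network with kinase families. She should also test whether, at 4%, the number of kinases per site climbs with the number of databases listing it, which would suggest study bias. Her starting choice should be 15%, changed only if another cutoff gives less overlap with acceptable coverage.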